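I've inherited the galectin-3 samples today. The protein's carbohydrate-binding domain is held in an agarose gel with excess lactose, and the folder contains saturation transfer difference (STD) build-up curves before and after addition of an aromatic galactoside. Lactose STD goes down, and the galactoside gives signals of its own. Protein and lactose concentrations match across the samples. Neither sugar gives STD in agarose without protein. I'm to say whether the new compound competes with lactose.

A gel, a bulkier additive and a falling STD make me pause. If the signal came from small molecules exchanging with fibres built from those same molecules, I couldn't assume a fixed number of sites. The additive might co-assemble and even stiffen the network, and I'd need dissolved gelator concentrations and solid-state carbon spectra before saying anything.

But the agarose blank is silent for both sugars. The transfer therefore depends on the protein, which is present in a fixed amount and has one canonical sugar-binding site per domain. Lactose isn't building the gel, and the agarose is just a support. I have no reason to book the solid-state instrument.

I'll treat this as a normal competition experiment. For resolved lactose peaks, I'll calculate (I₀ − Isat)/I₀, fit each curve to STDmax[1 − exp(−kt)] and compare STDmax × k before and after addition. Provided the decrease exceeds the scatter between repeats, I'll report that the galactoside displaces lactose, consistent with both using the same site.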